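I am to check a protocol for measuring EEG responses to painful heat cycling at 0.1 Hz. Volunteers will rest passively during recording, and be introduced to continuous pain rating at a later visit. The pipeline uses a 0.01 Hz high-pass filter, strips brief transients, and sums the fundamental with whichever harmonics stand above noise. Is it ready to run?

A pooled signal bearing one source's name makes me pause, because anything else entering it gets that name too. An antibody used to measure DNA:RNA hybrids overstates them when the sample also contains double-stranded RNA, which it binds as well.

With such slow stimulation, the intruder would be continuous rating, which can raise the 0.2 and 0.3 Hz peaks and exaggerate the sensory response. But that requires people to be rating while their EEG is recorded. These volunteers won't even have met the task yet, and transients are already handled.

Whatever harmonics remain therefore exist without rating and can be counted. I'll approve the sum as written.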